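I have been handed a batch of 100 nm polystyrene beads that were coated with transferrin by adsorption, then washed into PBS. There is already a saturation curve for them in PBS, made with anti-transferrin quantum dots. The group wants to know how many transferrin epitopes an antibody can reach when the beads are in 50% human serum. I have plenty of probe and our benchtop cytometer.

I cannot reuse the PBS curve. In 50% serum I should expect only 5–20% of that fluorescence, even with free transferrin depleted and the coating intact. Loosely associated proteins probably screen it, although that mechanism is inferred. So I need titrations in both PBS and depleted serum, with a twentieth of the PBS signal still detectable.

Single beads will vanish into noise. I will start near 10¹²/mL so that each event contains many, threshold against probe-only medium, and fix concentration, flow and gains. After an hour shaking at 37 °C, I will read unwashed samples, subtract background and fit F = Fmax·cʰ/(Kʰ + cʰ), with probe concentration c, half-saturation K and slope h. Reading washed, labelled beads by cytometry and fluorimetry against same-batch dots converts the plateaus to approximate counts, assuming one antibody per dot.

Could a drop mean stripping or quenching? I will label serum-exposed, washed beads in PBS, and read prelabelled, washed beads in serum. If both match PBS and residual free transferrin is negligible, serum is obstructing access.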